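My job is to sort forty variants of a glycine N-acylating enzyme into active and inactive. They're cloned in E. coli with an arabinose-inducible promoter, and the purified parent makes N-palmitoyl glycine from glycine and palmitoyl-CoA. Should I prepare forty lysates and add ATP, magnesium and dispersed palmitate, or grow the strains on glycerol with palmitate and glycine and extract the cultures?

Leaving substrate delivery to a living host gives me pause, since an enzyme that never meets its substrate scores as dead. GH3-like enzymes that acylate amino acids can be missed that way, and need testing in supplemented lysate. The probable reason is a lack of free fatty acid, and feeding may not cure it because E. coli turns what it imports into acyl-CoA.

But that trouble requires an enzyme that depends on the free acid. Mine uses palmitoyl-CoA, so the conversion on entry produces exactly the donor it needs. Making lysates would add work to solve a problem I don't have.

I'll take the second route: grow and induce the fed cultures with the usual parent and empty-vector controls, extract the lipids, and score N-palmitoyl glycine by LC-MS.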